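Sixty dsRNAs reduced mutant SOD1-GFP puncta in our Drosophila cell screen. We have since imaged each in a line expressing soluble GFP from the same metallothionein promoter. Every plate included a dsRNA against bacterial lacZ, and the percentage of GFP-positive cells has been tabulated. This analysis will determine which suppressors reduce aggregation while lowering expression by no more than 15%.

Passing everything within 15% of lacZ could mislabel expression artifacts as aggregation suppressors. The lacZ dsRNA may itself reduce GFP through an off-target match. If it leaves a fraction c of normal signal, the real allowance becomes 1 − 0.85c, which would be 32% at c = 0.8. Such bias is poorly documented, so we will test for it.

We will search both lacZ strands for 19-nucleotide matches to fly transcripts. Most importantly, we will run comparison plates containing lacZ, an unrelated match-free dsRNA and untreated cells, with equal copper. Independent repeats will provide c and its confidence interval from per-cell intensity, since dimmed cells can still count as positive.

Agreement well inside 15% will leave the baseline unchanged. Equal drops with both dsRNAs will suggest a general treatment effect, and we will keep dose-matched controls. A drop with lacZ alone will prompt provisional multiplication of hit-to-lacZ intensity ratios by c, followed by retesting in both lines against a validated control. Survivors will be confirmed with non-overlapping dsRNAs.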